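A biochemist would naturally assume that a centrifuge spin which collects clusters of one form of an enzyme will collect those of its sibling. With CaMKII, it doesn't. The customary spin pellets alpha clusters but misses most beta clusters, which are probably smaller or less dense. They appear at about six times the force.

Neuroscientists meet something similar when they light up scattered neurons using a dilute genetic trigger. A dilution that works in the hippocampus can be thirtyfold or more too weak for the cerebellum's Purkinje cells, probably because their threshold for switching on differs. In each case, a difference of degree passes for inability.

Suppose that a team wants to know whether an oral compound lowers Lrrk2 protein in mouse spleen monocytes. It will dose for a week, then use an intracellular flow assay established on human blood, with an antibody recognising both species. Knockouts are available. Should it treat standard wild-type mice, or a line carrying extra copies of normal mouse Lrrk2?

Here is another method being carried away from the subject that made it look dependable. When the newcomer gives a weaker response, it may never clear the background. Human cells stand where alpha and the hippocampus stood, and mouse cells are the likely stragglers, since cultured mouse macrophages have only about one-fifth as much LRRK2. If untreated animals already resemble knockouts, even an excellent compound will seem to do nothing.

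The extra-copy line is the better choice. Native Lrrk2 can escape a good antibody, probably through sheer scarcity, so unlike a faster spin, the dependable fix alters the specimen. The team should order the BAC transgenic JAX 012466, which uses the gene's own promoter and brings macrophages to roughly human levels. It should verify separation from knockouts before dosing, include knockouts in every run, and compare treated and vehicle groups after subtracting that background. The result concerns overexpressed protein, so any claim about native levels needs immunoblots of sorted wild-type cells.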